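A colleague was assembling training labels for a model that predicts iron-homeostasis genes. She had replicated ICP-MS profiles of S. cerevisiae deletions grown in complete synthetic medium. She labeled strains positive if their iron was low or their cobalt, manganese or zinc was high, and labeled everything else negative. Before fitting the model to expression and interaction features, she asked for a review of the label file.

Labeling by low iron or compensating metals is customary, but it can put the core uptake genes among the negatives. With ample nutrients, cells lacking FET3 or FTR1 can show raised molybdenum and no significant change in Fe, Cu, Co, Mn or Zn. Loss of CTR1, which supplies the copper that iron uptake needs, can look similar. The model would be trained to reject the genes she most wants.

She should start by looking up those three strains. The Mo-only profile has just one synthetic-medium screen behind it, so she needs to confirm that Mo is quantifiable and elevated in them, and in iron-limited wild type, under her harvest and wash conditions. Their Fe and Cu deserve a look as well.

Next she should gather Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd where supplied, ideally from four cultures per strain. After biomass and plate normalization, each element gets Z = (strain value − reference median) / robust standard deviation. Candidates have Mo above about 3.5, or Fe or Cu below −3.5. The decreases belong in the rule because other laboratories do observe them in uptake mutants. She can adjust the thresholds against control recovery and false discovery rate, expecting a few dozen Mo hits across the genome.

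High Mo should be read first as possible iron deficiency, even beside a normal iron value. Mitochondrial dysfunction is the chief competitor, particularly when K and Mn are low. Reduced Mg, P and Co point toward the vacuolar ATPase.

Candidates should become positives only after follow-up, since some mitochondrial and transcription mutants also raise Mo alone. That means testing growth under chelation, iron-regulon induction and correction of growth and Mo by iron or copper. She should also check glycerol growth with and without supplements and record spent-medium pH.

Finally, strains with unremarkable profiles should remain unlabeled, because many iron-related deletions do not move Mo.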